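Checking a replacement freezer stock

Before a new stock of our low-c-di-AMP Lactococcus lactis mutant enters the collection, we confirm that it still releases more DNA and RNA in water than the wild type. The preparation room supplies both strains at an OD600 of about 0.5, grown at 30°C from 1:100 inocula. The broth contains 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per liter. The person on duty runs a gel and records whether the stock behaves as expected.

A rushed check could pass a stock because its tube held more cells, or fail one because its cells broke during washing. Consistent handling guards against both errors.

A good stock can also appear to have lost its phenotype when its final growth was in GM17, heart infusion or broth with added NaCl, all of which can protect against later lysis. The recipe above is unsalted glucose-yeast extract broth, so that concern does not apply. Use the cultures as supplied and follow the ordinary procedure.

1. Confirm that the two densities match, so that band brightness reflects lysis from similar amounts of cells.
2. Spin 1.5 mL of each culture for 3 minutes at 12,000 × g. Remove the broth, which may hold material released during growth.
3. Wash in 0.1 M K2HPO4, adjusted to pH 6.5 with phosphoric acid and containing 10 mM MgSO4, and spin for 1 minute. This clears the remaining medium.
4. Wash in a tenfold dilution of that buffer and spin for another minute, so that little solute carries over to soften the shock. Save both washes in case cells broke early.
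5. Suspend each pellet in 100 µL of pure water to deliver the shock. Within 1 minute, start a 3-minute spin at 17,000 × g. Equal timing keeps the tubes comparable.
6. Load 20 µL of each supernatant on one agarose gel. Avoid the pellet, since unbroken cells also contain nucleic acid.
7. Accept the stock if its genomic DNA and rRNA bands are clearly stronger than those of the wild type. File the image without a fold difference, because this readout is qualitative.
8. If both lanes are blank, check the ladder and run the saved washes before judging the stock. Failed staining or early lysis can each leave an empty lane.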